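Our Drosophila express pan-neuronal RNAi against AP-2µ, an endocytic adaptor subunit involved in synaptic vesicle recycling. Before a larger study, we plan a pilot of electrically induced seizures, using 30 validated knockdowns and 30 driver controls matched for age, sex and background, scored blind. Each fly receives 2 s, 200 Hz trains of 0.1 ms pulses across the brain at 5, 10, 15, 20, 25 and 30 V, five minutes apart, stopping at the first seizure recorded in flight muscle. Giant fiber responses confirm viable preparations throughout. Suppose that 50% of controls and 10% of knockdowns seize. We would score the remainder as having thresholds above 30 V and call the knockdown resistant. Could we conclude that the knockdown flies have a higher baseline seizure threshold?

If the knockdowns have a higher baseline threshold, fewer should seize by 30 V, as in your example. Fifteen of 30 against three of 30 is unlikely to be chance, and matching and blinding deal with the obvious biases.

Could flies with a normal starting threshold give the same result? Only the first train meets an unstimulated brain. Each contains 400 pulses, so a fly reaching 30 V has already received 2,000. Trains that cause no seizure can still drive heavy vesicle release, and you have knocked down part of the machinery that replenishes those vesicles. Five minutes may restore control synapses while leaving knockdown synapses progressively depleted. The ascending series could then raise the threshold it is meant to measure, so that a knockdown which would have seized at 25 V when fresh never seizes at all.

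The giant fiber responses don't exclude this. They show that a robust pathway, partly electrical and with a large safety margin at its chemical synapses, still conducts. They don't show that central circuits have recovered enough to sustain a seizure. Recovery may be complete, but nothing in the design establishes that, and scoring nonresponders as above 30 V assumes it.

So you could conclude that knockdowns seize less under this ascending protocol, but not yet that their baseline threshold is higher. The two explanations do predict different outcomes in fresh flies: resistance present from the outset should persist, whereas resistance produced by earlier trains should shrink or vanish.

Before the larger study, give separate, previously unstimulated flies of each genotype a single 30 V train. If the gap persists, you have evidence of resistance on first exposure, and can estimate thresholds in the larger study using one voltage per fly.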